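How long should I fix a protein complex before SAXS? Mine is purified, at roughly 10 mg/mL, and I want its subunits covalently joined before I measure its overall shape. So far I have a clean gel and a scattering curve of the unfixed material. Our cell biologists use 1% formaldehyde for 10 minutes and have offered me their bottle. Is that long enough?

Accepted answer: It is already long enough to do damage. Outside cells, that concentration can clump proteins and break down ordered assemblies, so you might measure a shape the treatment produced.

Order BS³ even though the formaldehyde is free. Between 1 and 10 mM, it usually has almost no effect on the curve for as long as an hour. Dissolve it at the last moment in amine-free buffer near pH 7.4, try 1 mM for half an hour, and stop with 20-50 mM Tris, pH 8.

If you have no alternative, dilute the formaldehyde to 0.1% and stop after 10-20 minutes with 500 mM Tris, ph 8. Longer exposure alters samples even at that strength.

This advice comes from a small range of proteins, so sample several times. Look for joined subunits on a denaturing gel, without heating formaldehyde samples, and keep the gentlest adequate treatment. Then subtract matched blanks and lay its curve over the unfixed one. Extra signal below about 0.5 nm⁻¹ or blurred oscillations means the condition has failed.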